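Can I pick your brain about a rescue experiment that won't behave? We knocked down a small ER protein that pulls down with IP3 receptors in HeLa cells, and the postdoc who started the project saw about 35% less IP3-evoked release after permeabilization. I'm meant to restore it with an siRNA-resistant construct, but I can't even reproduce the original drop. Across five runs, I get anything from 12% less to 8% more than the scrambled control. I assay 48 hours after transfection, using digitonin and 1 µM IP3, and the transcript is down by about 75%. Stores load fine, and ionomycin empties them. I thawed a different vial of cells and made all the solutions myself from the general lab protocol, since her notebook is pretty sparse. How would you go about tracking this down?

I'd first suspect that 1 µM IP3 is near saturation in your solutions, hiding a shift in sensitivity. Pause the rescue and check these in order:

1. Run a dose response from 10 nM to 10 µM IP3 in scrambled and knockdown cells, comparing initial rates as well as total release. If the curves separate, do the rescue near the control EC30.

2. Blot for the protein at 48, 72 and 96 hours, since it may outlast its transcript. If it lingers, assay later or transfect twice.

3. Check free calcium, ATP, magnesium and pH, which all affect receptor sensitivity. Start with about 200 nM measured free calcium and 1.5 mM MgATP at pH 7.2. Use the least digitonin that permeabilizes about 90% of cells, since excess could disrupt the interaction.

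4. Compare your cells with her freeze, if it survives, and test both for mycoplasma.

The first two fit into one transfection. Also ask her for the raw files and recipes, since her traces may reveal dose and timing.

If the protein is gone and full curves still overlap, try a second siRNA or a CRISPR knockout. If that is negative too, the original drop may not be a real effect of losing this protein.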